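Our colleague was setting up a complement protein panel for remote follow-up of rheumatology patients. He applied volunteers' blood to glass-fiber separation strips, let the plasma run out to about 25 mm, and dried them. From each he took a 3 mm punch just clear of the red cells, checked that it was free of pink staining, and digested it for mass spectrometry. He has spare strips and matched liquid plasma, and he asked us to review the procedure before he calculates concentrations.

The punch position needs to change. The first 5 mm beyond the red cells can deliver nearly twice as much protein per area as the rest of the plasma zone. This affects proteins across the abundance range and can occur without any staining. Simply moving the punch is not enough, because recovery continues to decline gently along the strip. We recommend the following procedure.

First, map the device. Take triplicate strips from at least two volunteers, cut successive 5 mm sections from the red-cell edge, and see where recovery per area flattens before any normalization. The gradient's cause is unknown and the evidence for it is slim, so repeat this for different membranes, blood volumes, unusual hematocrits or short plasma zones.

Second, make the change that matters most. Unless the map suggests otherwise, cut across each strip at 5 and 20 mm beyond the red cells, throw away the near band, and extract the whole 15 mm piece. He is unlikely to lose a target, because proteins in the near band also occur farther out.

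Third, calculate plasma volume as the piece's area times a calibration factor, established for this window with his liquid plasma.

Fourth, plot each protein's relative deviation from its replicate mean for every strip. If the proteins move in step, apply normalized response = response × (mean total protein across strips / this strip's total protein). Keep both versions, because patients can truly differ in total protein and normalization would erase that.

Finally, confirm that each target has a coefficient of variation under 20%, and inspect its strip-to-liquid ratio in several volunteers. An excellent overall correlation can coexist with twofold errors in individual proteins. Red-cell proteins such as hemoglobin tend to read high, while hydrophilic and nucleic-acid-binding proteins may be underrecovered. A consistent cut improves reproducibility but does not by itself establish accuracy.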